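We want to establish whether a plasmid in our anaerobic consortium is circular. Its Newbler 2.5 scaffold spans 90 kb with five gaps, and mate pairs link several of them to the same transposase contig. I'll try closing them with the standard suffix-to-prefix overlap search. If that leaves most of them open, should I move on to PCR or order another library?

Both options assume that whatever the search turns down is useless. Yet a pass mark designed for clean examples also excludes real ones whose signal comes mixed with something else. In screens of bacterial extracts for proteins that bind a signalling nucleotide, true binders can fall just below the cutoff, probably because other proteins raise the background. Following up only the hits never retrieves them.

For you, the extra material is at the transposase contig's ends. It is assembled from several loci, and often runs on into the neighbouring DNA of one. Suffix and prefix then disagree at the remaining loci, and a circle looks broken.

So go back to the rejects first. Align 1,000 bases from each gap edge to all contigs, on both strands, with BLASTN. Take local overlaps above about 95% identity that point into the gap, allowing a mismatched repeat tip. Clip that tip, let the unique flank supply the sequence, and only then build the consensus. Compare each fill's length with the mate-pair estimate, and save PCR for what remains unresolved.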